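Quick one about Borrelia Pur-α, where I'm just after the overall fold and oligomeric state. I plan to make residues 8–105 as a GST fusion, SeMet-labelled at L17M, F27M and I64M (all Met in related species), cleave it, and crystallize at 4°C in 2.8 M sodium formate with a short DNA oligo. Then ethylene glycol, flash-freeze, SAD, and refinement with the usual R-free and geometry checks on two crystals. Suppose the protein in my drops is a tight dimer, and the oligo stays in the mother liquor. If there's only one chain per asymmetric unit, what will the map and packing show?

The crystallized protein differs from the native one in its trimmed ends, three selenomethionine substitutions and high-salt surroundings. The substitutions would have to repack the core or disrupt the interface to mislead. That is unlikely, since they are conservative and related species carry methionine at those positions. Two crystals would share any such distortion, but little is expected at the level of overall fold.

A second concern is that one chain per asymmetric unit could be read as a monomer. The asymmetric unit, however, only describes what is crystallographically unique. A symmetric dimer can sit on a crystal twofold axis, with its halves exactly equivalent. Ordinary lattice contacts can also be twofold, but they typically bury a few hundred square ångströms per chain, against roughly a thousand or more for a tight dimer.

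The map should therefore show one chain, with selenium peaks at the ordered methionines and no DNA density. The expected PUR fold is a four-stranded antiparallel sheet followed by a helix. Applying crystal symmetry will reveal its partner across a twofold rotation axis, with an extensive, largely hydrophobic interface clearly exceeding the other contacts. That pair is the biological dimer, and both fold and oligomeric state can be read from the structure as planned.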